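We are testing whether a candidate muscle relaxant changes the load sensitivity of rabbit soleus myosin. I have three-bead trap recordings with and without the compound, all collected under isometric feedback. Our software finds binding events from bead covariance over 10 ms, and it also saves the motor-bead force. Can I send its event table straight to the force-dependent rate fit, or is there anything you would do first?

Fitting that table directly could understate load sensitivity. During feedback, momentary covariance rises can masquerade as detachments, and these distort the slow, high-load rates most.

Start with unfiltered events from both conditions. Combine consecutive events only when the gap lasts less than 20 ms, double your window, and motor-bead force stays away from its unbound baseline throughout. Afterward, remove events under 20 ms and recalculate durations and forces. Removal alone leaves long attachments broken.

This behavior is known from cardiac preparations, so inspect your joined traces and compare fits with and without joining.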